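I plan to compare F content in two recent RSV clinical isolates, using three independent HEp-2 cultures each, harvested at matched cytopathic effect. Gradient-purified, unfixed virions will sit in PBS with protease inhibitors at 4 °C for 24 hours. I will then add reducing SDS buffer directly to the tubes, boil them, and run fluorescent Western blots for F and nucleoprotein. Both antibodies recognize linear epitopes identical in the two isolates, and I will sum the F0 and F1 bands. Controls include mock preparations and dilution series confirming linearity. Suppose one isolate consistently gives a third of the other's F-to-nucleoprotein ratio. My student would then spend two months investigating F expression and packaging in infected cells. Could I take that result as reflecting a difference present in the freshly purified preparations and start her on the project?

A day in PBS is long enough for unfixed RSV to change. Particles can lose infectivity, and F can flip from its prefusion to its postfusion form, possibly faster in one isolate than the other. That would matter greatly if your antibody recognized a folded surface. But you are boiling in reducing SDS and detecting a linear epitope identical in both isolates, so a molecule that flipped overnight should give the same signal as one that did not.

Could F go missing before it reaches the gel? Virions may clump, rupture or shed membrane, but you have no wash, spin or transfer after the hold to separate the released material from nucleoprotein. It all stays in the tube, and adding SDS buffer directly should also recover most of what sticks to the plastic. Cleavage of F0 to F1 only moves signal between two bands you are summing. Further proteolysis could remove signal, but to produce your result alone it would have to destroy at least two thirds of one isolate's F, in the cold and with inhibitors present, while largely sparing its nucleoprotein and the other isolate's F. That is very unlikely across three independent cultures.

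As for the comparison itself, your dilution series guards against saturated bands distorting the ratio, the mocks check for host proteins recognized by either antibody, and matched cytopathic effect limits differences in cell breakdown at harvest. A consistent threefold gap is also well beyond the usual scatter of a linear fluorescent blot. The ratio won't tell you whether there is less F in each envelope or more nucleoprotein in the material that bands on the gradient. Either would already be true of the fresh preparation, though, and telling them apart belongs to a study of expression and packaging.

So yes, I would be confident that the difference was there when the virions came off the gradient, while staying open about its cause. Run the experiment as designed, and if you get that result, start her on the project.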